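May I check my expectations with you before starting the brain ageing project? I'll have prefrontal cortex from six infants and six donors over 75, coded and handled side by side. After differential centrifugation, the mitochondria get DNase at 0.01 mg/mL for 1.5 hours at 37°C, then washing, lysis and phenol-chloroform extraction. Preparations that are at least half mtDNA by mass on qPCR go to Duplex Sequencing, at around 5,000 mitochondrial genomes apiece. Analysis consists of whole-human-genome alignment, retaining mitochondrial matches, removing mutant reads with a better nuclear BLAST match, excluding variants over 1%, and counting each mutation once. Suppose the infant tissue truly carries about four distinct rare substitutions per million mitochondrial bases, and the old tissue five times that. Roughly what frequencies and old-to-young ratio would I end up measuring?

Half mtDNA by mass leaves up to half nuclear DNA, so I wonder about nuclear pseudogenes being read as rare mutations. Copy number is what counts, though. At 16.6 kb against 3.1 Gb, equal masses give roughly 190,000 mitochondrial genomes per haploid nuclear genome. Your 5,000 therefore come with only about 0.03 of a nuclear genome, and alignment and BLAST will remove reads from known pseudogenes. An insertion missing from the reference could escape, but even a full-length one at 1% divergence would contribute only around four false variants.

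How does that compare with the signal? You will read about 83 million mitochondrial bases per donor, giving roughly 330 real substitutions in an infant and 1,660 in an old donor. A handful more barely moves either figure, and duplex errors are well below that level too.

I would expect about 4 × 10⁻⁶ per base in the infants and 2 × 10⁻⁵ in the old donors, a ratio close to five, with some scatter between individuals. Go ahead as planned.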